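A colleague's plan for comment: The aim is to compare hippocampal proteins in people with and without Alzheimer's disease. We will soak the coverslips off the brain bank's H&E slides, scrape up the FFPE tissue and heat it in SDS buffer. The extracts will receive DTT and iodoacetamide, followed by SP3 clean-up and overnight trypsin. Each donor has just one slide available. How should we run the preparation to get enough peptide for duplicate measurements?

Review: Please move the bead clean-up ahead of the DTT and iodoacetamide. As written, your plan will lose up to four fifths of the peptide that unstained brain would give, and protein counts from equal injections won't reveal it. Bind the SDS/Tris extract to the beads in acetonitrile and wash them. Only then reduce, alkylate and add trypsin, all in digestion buffer. This returns H&E-stained tissue to roughly unstained yields. Confirm recovery by trying both orders on spare stained and unstained sections, then process the donors' slides with the washes first.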